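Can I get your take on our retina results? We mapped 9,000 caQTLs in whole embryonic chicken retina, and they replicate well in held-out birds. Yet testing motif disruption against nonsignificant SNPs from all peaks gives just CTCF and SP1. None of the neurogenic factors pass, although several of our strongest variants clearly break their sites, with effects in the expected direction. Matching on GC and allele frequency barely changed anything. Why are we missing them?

My best bet is that your test pools cell types. CTCF and SP1 act in nearly every cell, whereas neurogenic factors act in subsets, so unrelated caQTLs dilute their signal in whole retina. Your nonsignificant controls also include both real effects you couldn't detect and motif matches in peaks where the factor never binds. GC and frequency matching fixes none of this.

I'd work through these in order:

1. Compare within cell types. Label peaks as progenitor, neurogenic, each differentiated type or shared using stage-matched single-cell ATAC, which needn't come from your birds. Take both caQTLs and controls from within each class, matching read depth and summit distance. Restricting only the caQTLs would make ordinary motif content look like enrichment. Run Fisher's exact test per motif and class, correcting across all combinations, and keep the pooled test for broad factors. Expect modest significance, and check that affected peaks are open in cells expressing the candidate factor. Without a reference, start by separating distal peaks from promoters and CTCF sites.

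2. Test direction, which is quick and needs no controls. For each family, correlate motif score change with allelic effect across all peak SNPs hitting that motif, including nonsignificant ones. Clear agreement implicates the enrichment design.

3. Remove linked passengers by keeping one lead or fine-mapped variant inside each affected peak.

4. Pool related motifs. Neurogenic bHLH factors share similar E-boxes, as many homeodomain factors share a core, so separate tests increase the correction burden. High odds ratios with wide intervals suggest too few sites.

Stratifying can't recover caQTLs missed in bulk, so if that stays flat, run ATAC on sorted cells or pooled single nuclei and test allelic imbalance by population. Your strong variants remain good individual candidates even without global enrichment.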